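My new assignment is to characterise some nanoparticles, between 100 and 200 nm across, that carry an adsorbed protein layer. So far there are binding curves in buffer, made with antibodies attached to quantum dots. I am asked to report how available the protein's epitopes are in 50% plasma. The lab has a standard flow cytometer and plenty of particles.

Could I just report the buffer curves? That could overstate accessibility ten- to twentyfold. Plasma at this strength tends to leave only 5–20% of the fluorescence, even after the free target is removed. I therefore need parallel titrations in buffer and depleted plasma.

Diluting to single events would lose such weak scatterers. Instead, I will concentrate them until side scatter clears a probe-only blank, so that each event is a swarm, and then fix concentration, flow and detector settings. After an hour's agitation with probe at 37 °C, the tubes get read unwashed. I will fit background-subtracted means to F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturation K and slope h, and compare the plateaus, Fmax.

Reordering the steps should explain any gap. If plasma exposure, washing and then buffer labelling gives full signal, the epitopes stayed. If buffer labelling, washing and then reading in plasma does too, detection is sound. Once I have also excluded leftover free target, screening by loosely bound proteins is the likely cause, though it remains an inference.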